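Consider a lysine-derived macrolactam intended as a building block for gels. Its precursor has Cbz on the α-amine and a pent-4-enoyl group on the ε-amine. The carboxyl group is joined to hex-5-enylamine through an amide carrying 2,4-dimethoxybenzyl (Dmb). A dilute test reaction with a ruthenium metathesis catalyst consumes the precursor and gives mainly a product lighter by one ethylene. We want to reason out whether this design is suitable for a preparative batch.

The rate of closure is roughly the fraction of chains whose ends lie together, multiplied by the rate at which those ends react. Secondary amides favor extended shapes. Substituting one with Dmb makes bent shapes more accessible and can raise the first factor. It pays off provided that it does not lower the second factor by more.

That condition can fail when a 12-membered lactam is closed between a phosphonate and an α-amido aldehyde. The central nitrogen is then only one carbon from the aldehyde group, and Dmb there probably hinders attack enough to cancel any folding. It follows that such a precursor should receive Dmb on the lysine ε-nitrogen, before acylation.

Here the reacting ends are terminal alkenes, and four methylene groups lie between the substituted nitrogen and the nearer one. There is no adjacent aldehyde to shield, so the ordinary argument for bending the chain at its middle holds, as the test reaction suggests. Keep Dmb where it is, run the batch at the same dilution, and check the monomer mass and alkene geometry as usual.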